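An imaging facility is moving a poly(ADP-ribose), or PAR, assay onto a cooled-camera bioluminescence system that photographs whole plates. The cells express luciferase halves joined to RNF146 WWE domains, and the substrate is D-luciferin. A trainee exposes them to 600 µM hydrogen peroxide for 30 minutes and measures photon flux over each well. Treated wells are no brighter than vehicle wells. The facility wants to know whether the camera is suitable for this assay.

Lower the peroxide dose before adjusting the camera, the timing or the construct.

**1. Why should less peroxide give a brighter image?**

With a half-hour exposure, this reporter gains brightness between about 12.5 and 50 µM, and higher concentrations suppress its output. A dose of 600 µM suits an immunoblot but is about ten times too high here. The loss occurs in the wells, so it affects a camera just as it does a plate reader. Dim wells need not mean that PAR has decayed. Oxidative interference with the light-producing reaction is the suspected explanation, though it has not been established.

**2. How should the trainee prepare the next plate?**

A day ahead, seed 5,000–20,000 cells per well in an opaque 96-well plate, allowing about eight wells per condition. Prepare a second plate with a matched line whose N-terminal fragment bears R163A, a WWE mutation that prevents PAR binding. A single T2A-linked vector keeps the two fragments at similar levels in each line.

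Apply vehicle or a twofold peroxide series spanning about 3–200 µM for 30 minutes. Exchange the medium for medium containing 150 µg/mL D-luciferin, and image after four minutes with identical, nonsaturating settings. The series matters because the 50 µM limit is known from just one cell line and may shift with cell type, density or medium.

**3. What would show that the camera is detecting PAR?**

Measure background-corrected flux in equal regions over the wells. At every dose, calculate fold change = mean treated flux / mean vehicle flux, separately for each line. Brighter sensor wells beside unchanged mutant wells indicate PAR. Dimming of both indicates interference with the readout. Select a concentration on the upward slope, and verify that a PARP inhibitor reduces the signal and that inhibiting PARG, which degrades PAR, increases it. Passing these checks supports using the camera.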